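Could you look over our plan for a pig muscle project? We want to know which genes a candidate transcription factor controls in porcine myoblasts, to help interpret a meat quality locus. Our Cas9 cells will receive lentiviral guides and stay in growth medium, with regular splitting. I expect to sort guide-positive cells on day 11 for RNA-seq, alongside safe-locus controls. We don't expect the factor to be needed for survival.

Move your main harvest to day 4, provided the protein is depleted in edited cells by then. Pools like yours can lose their expression response within a week. That is established for Gata3 in mouse Hoxb8-FL progenitors, which respond on days 3–5 but no longer from day 7. The picture differs between labs, so treat it as a risk to check in pig myoblasts.

As for why it happens, cells that keep a working gene may outgrow the knockouts. Alternatively, the knockouts may remain and adjust to the loss. Neither account has been demonstrated, and you needn't choose between them, because early collection helps in both cases.

Sort part of each culture on day 4 and the rest on day 11, controls included. Compare the expression responses and count frameshifts by deep sequencing. If both decline, overgrowth becomes a suspect. If frameshifts persist while the response weakens, make sure the protein is gone before arguing for compensation.

Base your candidate's target list on day 4, and return to day 11 only if it performs equally well.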